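Choose antibody dilutions by synapse density in array tomography

In array tomography of mouse cortex, some validated glutamate receptor antibodies keep roughly the same synaptic fraction from 1:25 to about 1:3000. This fraction, the share of their puncta beside a presynaptic reference marker, drifts by up to about 15 percentage points without a shared trend. Meanwhile, detected synapses per volume fall about two- to eightfold, probably because sparse labeling misses real synapses.

You might expect an overdiluted stain to sink into background and reveal itself through a collapsing fraction. Choosing the dilution with the best fraction, however, can cost over half your detections.

By default, choose a dilution that preserves density, unless diluting further raises the fraction beyond that drift. For these receptor antibodies, 1:25 to 1:125 is workable but not a proven optimum, and 1:125 can already lose nearly half the detections.

One workable way to score 70 nm serial sections is to convert each channel to foreground probability using its own mean and standard deviation, seek adjacent puncta within a 0.6 × 0.6 µm window, and threshold the final probability map at 0.9. When ranking antibodies, start by requiring puncta of at least 0.2 × 0.2 µm in two consecutive sections rather than one. This needs good alignment, and scarce targets may not span two sections.

A workable ranking for antibodies to the same target relies mainly on fraction and closely matches expert judgment, usually even for hybridoma supernatants of unknown concentration. Break near-ties by density only once each antibody is titrated. Exclude densities far above about 1 excitatory or 0.15 inhibitory synapses per µm³. A higher fraction possibly reflects less off-target binding, but this is unproven, since real extrasynaptic protein and chance overlap can also affect it. Even the winner can be unusable, so confirm it visually and with knockout controls.

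Density does not always fall: at least one synapsin antibody keeps both measures from 1:100 to 1:1000. A flat fraction is unproven for unvalidated antibodies, fixed intensity thresholds and other tissues, so check before relying on it there.

Stain at your working dilution, 5- and 25-fold weaker, and without the test antibody, keeping the reference and settings constant. Rescore with the reference shifted a few micrometres to estimate chance overlap. If the fraction stays within about 15 points and well above chance, and omitting the antibody leaves few detected synapses, use the weakest dilution that preserves density and rank by fraction. Otherwise, titrate each antibody and compare only those that clearly beat both controls.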